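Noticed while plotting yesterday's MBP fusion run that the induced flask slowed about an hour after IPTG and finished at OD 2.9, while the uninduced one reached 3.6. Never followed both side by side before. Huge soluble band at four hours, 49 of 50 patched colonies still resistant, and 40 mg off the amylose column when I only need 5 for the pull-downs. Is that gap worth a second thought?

No, that gap is the normal cost of making a lot of protein. Induced cells divert resources from growth into the fusion, so slowing after an hour and finishing about 20% lower is just what a healthy run looks like.

The worrying signs would be a falling OD, a weak or insoluble band, or many colonies losing resistance. With 98% retention and eight times the protein needed, there is nothing to optimise.

Freeze the surplus in single-use aliquots at -80 °C with about 10% glycerol and get on with the pull-downs, with MBP alone as the negative control. If they involve rebinding to amylose, remove the maltose first by thorough dialysis or ion exchange, since it competes with the resin.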